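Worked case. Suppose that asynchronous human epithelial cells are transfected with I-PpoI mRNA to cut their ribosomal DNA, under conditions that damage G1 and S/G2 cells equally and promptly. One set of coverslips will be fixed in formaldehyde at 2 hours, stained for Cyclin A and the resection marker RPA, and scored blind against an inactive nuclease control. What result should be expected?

A solitary endpoint can miss a difference if the slower group has time to close it. In this assay G1 cells start accumulating nucleolar RPA at about 4 hours, possibly because cutting continues, and by 6 hours they can resemble S/G2 cells.

These coverslips, however, are fixed at 2 hours, when S/G2 resection is visible and the G1 rise has yet to begin. Equal damage also means that missing RPA cannot be blamed on missing breaks. The single fixation is adequate. Expect substantial nucleolar RPA almost exclusively in Cyclin A-positive cells, and read it at face value: prompt resection depends on cell cycle stage.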